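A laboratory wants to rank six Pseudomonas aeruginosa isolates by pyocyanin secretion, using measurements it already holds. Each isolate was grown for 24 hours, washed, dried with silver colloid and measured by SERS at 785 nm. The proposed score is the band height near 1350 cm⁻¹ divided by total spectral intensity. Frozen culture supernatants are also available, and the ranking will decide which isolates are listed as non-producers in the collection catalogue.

The right measurement follows from tracing the pigment. Let C be the amount inside cells and B the amount in broth. Then dC/dt = synthesis − net export − internal loss, while dB/dt = net export − external loss. B accumulates past export, so it can be large when C is small.

Washing discards B. Drying then apparently liberates C, which competes with nucleobases for silver. The score therefore reflects cell contents at harvest and cannot rank secretion. Pyocyanin may dominate around 6 hours yet be insignificant at 24 hours in blue-green broth, so a good producer could be catalogued as negative.

Rank secretion by assaying the supernatants against pyocyanin standards, allowing for culture density. To interpret the cell spectra, harvest at roughly 3, 6 and 24 hours on three days, adjust to optical density 0.3, and compare whole patterns with pigment and nucleobase standards. Normalising afterwards cannot undo competition for silver.

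C is inferred, and timing varies among isolates. Check that pigment bands are absent from filtered final washes and undried cell–colloid supernatants.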